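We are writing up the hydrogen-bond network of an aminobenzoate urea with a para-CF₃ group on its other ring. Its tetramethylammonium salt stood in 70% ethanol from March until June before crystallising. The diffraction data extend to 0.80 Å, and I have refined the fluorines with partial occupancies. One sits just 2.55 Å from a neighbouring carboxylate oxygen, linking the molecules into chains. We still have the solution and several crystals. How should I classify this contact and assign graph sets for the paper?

That distance is implausibly short for F···O but typical of an acid donating a hydrogen bond to a carboxylate. Months in wet ethanol may have turned your CF₃ into COOH, which partially occupied fluorines can imitate. Precedent is sparse, so establish the atom types before assigning graph sets.

Remove the group's terminal atoms and calculate a difference map. A carboxylic acid shows a flat carbon with two maxima, roughly 1.21 and 1.31 Å away and 123° apart. CF₃ shows three near 1.33 Å and 106° apart, or a smeared ring.

Next, submit the solution and some rinsed crystals separately for accurate negative-ion electrospray masses, with starting solid as a reference if any remains. Look for an ion 23.998 Da below the parent.

If both checks indicate carboxyl, refine its oxygens freely, find the proton, and recheck the cation count and charge balance. Assign the chains using the O–H···O link, and name the hydrolysis product in your paper. Describing the intended compound would require new crystals, preferably grown quickly in dry solvent.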